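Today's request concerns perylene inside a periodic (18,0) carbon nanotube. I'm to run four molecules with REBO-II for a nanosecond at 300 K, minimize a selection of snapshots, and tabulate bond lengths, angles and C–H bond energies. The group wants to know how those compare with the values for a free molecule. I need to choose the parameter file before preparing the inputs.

An aromatic guest in this tube reminds me of ribbon-forming simulations. Those run at 3000 K and need the molecules to fuse within a nanosecond, which bound hydrogen hinders. There I would nudge the attractive C–H exponent up to 1.54 Å⁻¹ and watch for the clumps or cages that can follow an overshoot.

But this job is at 300 K, and its subject is intact perylene near equilibrium. Nothing is supposed to fuse, so hydrogen staying attached is exactly what I want. Hydrocarbon geometries and bond energies are also what standard REBO-II was fitted to reproduce.

Borrowing the ribbon setting would take about 0.7 eV off an isolated C–H bond, distorting one of the very quantities I'm meant to report. There is no reason to scan the exponent either.

I'll use the standard file, with the exponent at 1.4344 Å⁻¹, for both confined and free perylene. Then I'll equilibrate, sample and minimize both in the same way and tabulate the differences.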